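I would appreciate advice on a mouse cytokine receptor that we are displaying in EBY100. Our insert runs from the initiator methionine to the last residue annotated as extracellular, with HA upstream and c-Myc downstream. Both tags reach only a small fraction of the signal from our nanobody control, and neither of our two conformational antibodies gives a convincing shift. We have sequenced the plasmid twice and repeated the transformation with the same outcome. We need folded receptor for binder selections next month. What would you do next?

Most people would adjust induction temperature and time, then blame the receptor's fold. That leaves the insert's ends unexamined. Yours retains the native signal peptide, although the vector supplies one, and the annotation may include hydrophobic residues next to the membrane. Either can sharply reduce both tags and leave conformational binding near background, probably by trapping the whole fusion inside the cell.

1. Find where the predicted fold ends and flag any hydrophobic stretch beyond it. Consider cutting at an exon junction, keeping structural cysteines and required epitopes.

2. Compare your current construct with versions lacking the signal peptide, the stretch, and both, in three independent inductions.

3. Set voltages with the nanobody, and measure both tags and both antibodies. Divide every geometric mean by the doubly trimmed value. Reduced tags show a display penalty, while a greater antibody loss suggests misfolding too.

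4. Use the best version for selections. Consider stabilizing mutations only if its binding remains poor.

Support for this comes from one receptor, so your panel is the real test.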